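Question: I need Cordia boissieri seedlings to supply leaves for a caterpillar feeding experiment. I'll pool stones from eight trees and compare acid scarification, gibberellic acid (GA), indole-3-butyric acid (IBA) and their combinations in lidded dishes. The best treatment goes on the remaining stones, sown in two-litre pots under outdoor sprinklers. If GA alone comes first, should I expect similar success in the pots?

Best answer: You're holding the contest somewhere other than where the winner has to work. Any single set of conditions favours the entrants it happens to suit. The protease caspase-8, for instance, seems poor at cutting the protein gasdermin E in standard buffer, yet does markedly better at the mild acidity stressed cells can reach. Nobody knows why.

Your standard buffer is the dish. It probably flatters GA by keeping it against the stone, while sprinklers wash it away before enough gets inside. Constant wetness may also turn IBA powder moldy. You could end up short of leaves, having rejected the treatment you needed.

So no. The evidence comes from one site, but in this species GA alone can do no better outdoors than untreated seed, while the full combination, mediocre in dishes, can bring up about half. Keep every component until you've tested it under your sprinklers. Sow about 70 stones each untreated, with each single treatment, with acid plus GA, and with all three. For the last, use 95% sulfuric acid for two hours, then neutralize, wash and dry. Follow with 100 mg/L GA for 24 hours, dry again, and dust with 3% IBA. Choose by live seedlings after at least two months.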